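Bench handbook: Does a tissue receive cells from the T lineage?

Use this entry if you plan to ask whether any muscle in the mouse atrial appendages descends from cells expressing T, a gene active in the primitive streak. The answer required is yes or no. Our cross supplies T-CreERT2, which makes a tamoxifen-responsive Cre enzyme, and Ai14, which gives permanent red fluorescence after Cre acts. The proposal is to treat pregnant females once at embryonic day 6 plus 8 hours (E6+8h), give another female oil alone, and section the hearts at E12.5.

One dose is enough for this job. It becomes misleading when the time of treatment is used to say when the marked cells left the streak. In this mouse cross, E6+8h tamoxifen reaches most atrial and outflow tract muscle but only around a third of ventricular muscle, whose progenitors depart earliest. Your question makes no claim about order. An ancestor that expressed T counts equally whether it was marked promptly or a day later.

1. Pair the animals for two hours and record this as E0. A short mating period makes the treatment age reproducible.

2. Weigh the females and gavage tamoxifen at E6+8h, using the amount in the approved animal protocol. This timing gives broad atrial coverage, which makes a contribution easy to see.

3. Give the control female the matching volume of oil. Her embryos show whether the reporter turns on without drug, which would prevent you from attributing label to the induction.

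4. Collect all litters at E12.5 and genotype them. The appendages are recognisable by then, and only embryos with both alleles are informative.

5. Fix, section and stain for nuclei and a cardiac muscle marker. The streak also supplies other cell types, so red fluorescence alone does not identify muscle.

6. Image treated and control hearts with identical settings, using thin optical sections. This keeps a red lining cell from being mistaken for the muscle beneath it.

7. Score each heart for appendage cells that carry both red label and the muscle marker. If the oil controls contain label, resolve that leakiness before scoring a contribution.

When treated hearts contain red appendage muscle and the controls are blank, report that the T lineage contributes to it and close the experiment.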